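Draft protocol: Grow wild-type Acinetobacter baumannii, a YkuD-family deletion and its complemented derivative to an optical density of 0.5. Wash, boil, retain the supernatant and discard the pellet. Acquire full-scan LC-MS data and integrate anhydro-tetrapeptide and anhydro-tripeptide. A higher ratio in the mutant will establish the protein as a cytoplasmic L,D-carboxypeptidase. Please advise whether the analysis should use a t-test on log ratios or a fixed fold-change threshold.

Comments: Both analyses treat two compounds as the input and output of a single reaction, although both also flow in from elsewhere. When a pool is fed by the breakdown of something else, its proportions can move simply because the feed has changed.

Your feed is the cell wall, which ends up in the discarded pellet. Without the periplasmic L,D-transpeptidase, it supplies fewer tripeptide stems, so the ratio climbs despite normal cytoplasmic trimming. That mutant could pass either statistical rule, be rescued by complementation, and be misreported as lacking a carboxypeptidase.

Log ratios are fine for describing the shift, but no established cutoff tells you which of the two enzymes is missing. Base the assignment on these steps.

1. Integrate UDP-MurNAc-tetrapeptide and UDP-MurNAc-pentapeptide from the same runs. Carboxypeptidase loss makes the first abundant and lowers the second. Transpeptidase loss leaves the first undetectable.
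2. Save cells for sacculus purification and muramidase digestion. Loss of 3-3 cross-links, tripeptide stems and glycine-exchanged stems indicates a transpeptidase.
3. Delete ampG in wild type and mutant to block import, and analyse cells and culture medium. Call the activity cytoplasmic only if the anhydro-tetrapeptide difference disappears and the other results agree.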